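A hasty reader, seeing collagenase in a mass spectrometry protocol, would write off collagen IV, whose cut pieces escape standard searches. In fact it gives one of the largest signals from basement membranes, probably because its ends withstand the enzyme. More generally, a molecule can be demolished while its detectable part survives.

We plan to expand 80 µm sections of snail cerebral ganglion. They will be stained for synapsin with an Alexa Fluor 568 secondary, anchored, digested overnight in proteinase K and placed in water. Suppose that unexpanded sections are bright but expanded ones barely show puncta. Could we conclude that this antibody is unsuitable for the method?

That conclusion equates cutting up a target with eliminating it, and so risks overlooking durable pieces.

- Proteinase K matches collagenase, as the enzyme blamed for the loss.
- Anchored synapsin or primary fragments may match the resistant ends.
- Antibody binding matches peptide detection, though nobody has offered these fragments fresh antibody.

Faintness could just reflect lost and diluted dye, so a good antibody might be discarded.

Honeybee sections can become much brighter when restained after digestion, which makes this worth testing in snail. Wash digested gels in PBS, then repeat the primary and secondary incubations, each for two days at 4 °C and followed by washing, before expanding. Compare them with once-stained and no-primary gels from the same animal at identical settings. Brighter puncta with a dark control would justify keeping both the antibody and the second round.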